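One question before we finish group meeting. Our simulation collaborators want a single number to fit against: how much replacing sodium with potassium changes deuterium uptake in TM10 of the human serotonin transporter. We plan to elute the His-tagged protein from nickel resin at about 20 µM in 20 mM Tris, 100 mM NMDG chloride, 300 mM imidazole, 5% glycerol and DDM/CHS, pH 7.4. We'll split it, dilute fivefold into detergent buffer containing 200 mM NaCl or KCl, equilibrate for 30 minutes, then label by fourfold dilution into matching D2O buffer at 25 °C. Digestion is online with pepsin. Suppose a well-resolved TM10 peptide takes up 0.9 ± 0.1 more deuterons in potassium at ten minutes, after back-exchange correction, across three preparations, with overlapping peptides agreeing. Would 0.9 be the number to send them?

Three preparations, agreeing overlapping peptides and back-exchange correction make noise, misassignment and digestion artifacts unlikely explanations. Sodium and potassium are also matched for ionic strength and chloride. The remaining issue is whether the samples represent the two states the collaborators will simulate.

DDM and CHS influence transporter conformation, but they maintain the folded protein and are a definable part of the system. Glycerol from the eluate falls to 0.25% during labeling, too little to matter much. NMDG falls to 5 mM and is a bulky cation chosen for its poor fit to the ion sites, while the Tris carried over falls to 1 mM.

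Imidazole is harder to dismiss. With no removal step, it remains at 60 mM during equilibration and 15 mM during labeling, against about 1 µM transporter in the latter. Any effect on pH or intrinsic exchange should be largely shared by both arms. However, with a typical pKa near 7, roughly a quarter to a third is imidazolium, a small aromatic cation, and this protein has a central pocket built to bind an aromatic amine. Even millimolar affinity could give appreciable occupancy. Binding at that pocket is coupled to the ions and to the balance between outward-facing and inward-facing states, and TM10 contributes to the pocket and its outer gate. Equal imidazole in both tubes therefore need not cancel, and any resulting bias would reproduce across all three preparations.

Such binding is a risk rather than an established effect, and its size and direction cannot be inferred from these data. Confidence is high that 0.9 describes this mixture, but insufficient to make it the sole target for a simulation containing no imidazole.

The number should be held until the comparison has been run on protein exchanged into imidazole-free NMDG buffer with DDM/CHS before splitting. The ten-minute difference from that material is the one to send, whether or not it remains 0.9.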